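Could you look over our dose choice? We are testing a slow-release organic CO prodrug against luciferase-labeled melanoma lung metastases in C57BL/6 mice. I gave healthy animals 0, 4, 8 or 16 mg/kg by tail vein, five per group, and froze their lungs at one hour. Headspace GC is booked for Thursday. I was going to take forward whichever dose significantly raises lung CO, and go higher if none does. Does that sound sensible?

Don't select or escalate on Thursday's numbers. Lungs contain so much CO of their own that a working dose may leave the total apparently unchanged. Instead, test each tolerated dose against its matched CO-depleted product in about six melanoma-bearing mice per group, imaging weekly for two to four weeks. Compare schedules concurrently at equal weekly totals. Decide now to advance the lowest tolerated dose that meaningfully flattens the log-signal slope, with the 95% interval for the difference below zero. Lung CO should count only once you have shown that it tracks that response.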